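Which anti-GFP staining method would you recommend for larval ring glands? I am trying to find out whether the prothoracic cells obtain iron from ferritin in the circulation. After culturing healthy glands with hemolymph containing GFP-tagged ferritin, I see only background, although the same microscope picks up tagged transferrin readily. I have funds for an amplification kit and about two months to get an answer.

Hold off on the kit. Per atom of iron, tagged ferritin probably has around a thousandfold less GFP than tagged transferrin. Amplification might compensate for that, but it cannot help if GFP prevents uptake, and we don't know which applies.

Use your two months to see whether hemolymph corrects an iron deficit.

1. Silence AGBE in recipient glands. Unlike healthy ones, they need iron, and their vesicle transport is still sound.
2. Give brain-ring gland complexes 24–48 hours in Schneider's medium plus hemolymph from iron-fed or chelator-fed larvae.
3. Look for less UV-excited red fluorescence and less Alas transcript than in unsupplemented medium. Fat body serves as a positive control, and Evi5-deficient recipients should be unresponsive.
4. Repeat with ferric ammonium citrate, and with transferrin-1-depleted donors whose fat bodies no longer rescue.

Ferritin becomes the likely supplier if recovery takes iron-fed donors, continues after transferrin depletion, and fails with the salt. That remains an inference, so check whether injected loaded ferritin outperforms empty ferritin, denatured ferritin, free iron and buffer.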